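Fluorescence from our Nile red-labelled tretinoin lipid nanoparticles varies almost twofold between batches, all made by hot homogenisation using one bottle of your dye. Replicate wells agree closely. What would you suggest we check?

I'd first check how much dye ends up in each batch, since your close replicates point to preparation. Dissolve equal aliquots completely in one solvent, such as THF in glass, and read them together against Nile red standards. If the gap persists, start with the first two causes below. If it disappears, look at the last two.

1. Dye incorporation may vary through weighing error or incomplete dissolution. Add it to the melt from one stock solution, and fix the heating time and temperature.
2. Particle concentration may differ after evaporation or transfer losses. Compare dry weights and make each batch up to a fixed final mass.
3. The lipid may crystallise differently, pushing Nile red into wetter surroundings where it is dimmer. Look for red-shifted emission in dim batches, compare DLS sizes, and standardise cooling and age at reading.
4. Tretinoin loading may vary and alter the dye's environment. Assay it by HPLC, protect it from light, and see whether drug-free batches vary too.

The shared bottle is an unlikely cause, though a steady decline with batch date would justify fresh stock solution. If batches were read on different days, reread them together at fixed gain before anything else, because automatic gain alone could explain this. Should some variation remain, dose by lipid mass and calibrate each batch against its own dilution curve.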